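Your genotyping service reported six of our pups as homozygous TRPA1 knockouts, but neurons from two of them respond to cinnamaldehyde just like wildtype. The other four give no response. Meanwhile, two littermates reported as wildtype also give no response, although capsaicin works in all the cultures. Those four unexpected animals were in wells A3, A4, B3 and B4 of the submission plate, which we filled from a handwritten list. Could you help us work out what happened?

The likeliest explanation is that two pairs of samples were swapped. The errors are reciprocal and sit in one block of four wells, which would fit exchanged rows or columns. Capsaicin working everywhere argues against poor cultures. The swap could have happened during plate filling or in our handling, so both ends need checking.

Please send us the handwritten list, the submitted plate map and the cinnamaldehyde result for each well, to compare with the raw calls and our plate layout. If the two reported knockouts share a row, suspect that A and B were exchanged. If they share a column, suspect 3 and 4. Look also for ambiguous ear marks or a list copied across when the plate was filled down.

The decisive test is to genotype fresh material from those four animals, in individually labelled tubes, with known wildtype, heterozygous and knockout controls and a water blank. If the pups were used for culture, send stored tissue or cells from the remaining coverslips. Rerunning the original DNA alone would simply reproduce a loading mistake, but running it alongside helps locate the error.

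If the new genotypes match the imaging and the original wells repeat their first calls, the samples were misplaced at or before extraction. If the original wells now give different calls, the fault lies in our assay or reporting. If fresh tissue confirms the original report, check for mixed-up animals or dishes at dissection by genotyping the cultures themselves. Should those agree too, repeat the imaging with fresh cinnamaldehyde at about 100 µM, with and without A-967079, while we check that the assay detects both of your alleles correctly.

Meanwhile, hold off breeding from or culling animals on this plate, and retest the rest too, since swaps between identical genotypes or unimaged pups would go unnoticed. Reassign the four only on DNA evidence, because grouping them by response would make your comparison circular.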